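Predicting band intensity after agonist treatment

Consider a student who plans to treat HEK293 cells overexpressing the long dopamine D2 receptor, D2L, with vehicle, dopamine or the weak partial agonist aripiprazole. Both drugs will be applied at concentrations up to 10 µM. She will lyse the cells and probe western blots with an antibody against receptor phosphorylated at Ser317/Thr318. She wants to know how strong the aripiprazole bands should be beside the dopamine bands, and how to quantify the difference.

A weak agonist is ordinarily expected to give a small maximal response. One exception arises when overexpressed D2L is assayed by BRET for Gβγ release from GαoA. There, very weak agonists can climb as high as dopamine, most likely through coupling so efficient that slight activation fills the readout. That outcome varies among laboratories, and users of that assay should test for it with aripiprazole.

The student, however, is measuring phosphorylation of the receptor itself. Weak agonists produce little or no signal at Ser317/Thr318, so the ordinary expectation applies and the standard procedure is appropriate.

1. Treat matched cultures for the same length of time, keeping the solvent concentration constant.
2. Lyse the cells in cold buffer containing protease and phosphatase inhibitors, and process all samples identically.
3. Load equal amounts, placing vehicle and 10 µM dopamine samples on every gel.
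4. Probe for phosphorylated Ser317/Thr318, and measure total receptor with an antibody that is insensitive to phosphorylation.
5. Image within the detector's linear range, subtract background, and divide each phosphorylation signal by its total receptor signal to obtain a ratio, R.
6. Calculate the response as 100 × (R for drug − R for vehicle) / (R for maximal dopamine − R for vehicle).
7. Repeat with independent cultures, plot response against log concentration, and fit a plateau only where the signal rises clearly above vehicle.

A missing aripiprazole band is interpretable when the dopamine band is clear and total receptor is present in both lanes. It means that phosphorylation was below detection, and it leaves room for activity in other pathways.

The student should therefore predict a faint or absent aripiprazole band, even at the highest concentration, and report such a result as a submaximal phosphorylation response.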